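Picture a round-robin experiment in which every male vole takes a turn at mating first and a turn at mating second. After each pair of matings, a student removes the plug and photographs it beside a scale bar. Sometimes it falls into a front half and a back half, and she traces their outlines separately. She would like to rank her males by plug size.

Those halves cannot rank them. In bank voles, the front piece can contain both males' material, and the back piece only part of the second male's. We have little evidence on how often, and checking takes labelled males. Swapping the order won't reveal who contributed what, either. So she should keep her tracings, mark both individual sizes as missing, and say how many cases she excluded. Then she should rest each male for at least a week and measure his plug from a single mating, or use seminal vesicle mass after validating it against such plugs.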